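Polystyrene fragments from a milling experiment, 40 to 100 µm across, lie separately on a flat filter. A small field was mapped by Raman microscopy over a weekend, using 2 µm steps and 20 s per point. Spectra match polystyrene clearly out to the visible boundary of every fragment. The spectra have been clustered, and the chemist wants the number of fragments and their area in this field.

Each pixel represents a square of side s, so true area A yields about pA/s² polymer pixels, where p is the fraction assigned. In fast maps, weak edge spectra can push p far below one and erase whole particles. Here, long exposures give clear matches right to every boundary, so p is effectively one.

The usual calculation therefore holds. For k polymer pixels, A = ks² = 4k µm², and each connected region counts as one fragment. Because recovery varies between laboratories, confirm the agreement with a photograph whenever the settings change.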